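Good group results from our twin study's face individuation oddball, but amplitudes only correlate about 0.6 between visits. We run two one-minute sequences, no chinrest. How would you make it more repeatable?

Record more sequences first, since 0.6 is respectable for two minutes of data. I'd use six one-minute sequences with short breaks. If noise between runs is the limit, the Spearman-Brown formula predicts about 0.75 with four and 0.82 with six.

You can check this now by correlating the two sequences within each visit. A value around 0.4 to 0.45 means short recordings explain most of the problem. If it's nearer 0.7 or 0.8, differences between visits matter more, and these changes become the priority:

- Fix the viewing geometry. Use a chinrest at a measured distance, say 80 cm with faces 9.5 to 10 cm tall, because leaning changes retinal size and the identity response weakens below about 6.7 degrees. A headrest will do if a chinrest isn't tolerated.
- Keep fixation consistent. Put the cross on the bridge of the nose and monitor attention with a colour change task, since gaze position affects amplitude.
- Measure cap placement every time. Average predefined occipitotemporal clusters, such as P7/8, P9/10 and PO7/8, which tolerate small shifts better than a single best electrode.
- Match the sessions. Use the same base identities, screen brightness, lighting and roughly the same time of day.

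For scoring, sum baseline-subtracted amplitudes over fixed harmonics, typically 1.2 to 7.2 Hz without the 6 Hz base. SNR and z-scores depend more on that day's noise. You can try this on your existing data.

Retest around 20 to 30 people with the new protocol, and report an absolute-agreement intraclass correlation with its confidence interval. If reliability stays modest, average both visits or use them as indicators of a latent trait in the twin model. Otherwise, measurement error gets counted as nonshared environment and lowers your heritability estimate.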